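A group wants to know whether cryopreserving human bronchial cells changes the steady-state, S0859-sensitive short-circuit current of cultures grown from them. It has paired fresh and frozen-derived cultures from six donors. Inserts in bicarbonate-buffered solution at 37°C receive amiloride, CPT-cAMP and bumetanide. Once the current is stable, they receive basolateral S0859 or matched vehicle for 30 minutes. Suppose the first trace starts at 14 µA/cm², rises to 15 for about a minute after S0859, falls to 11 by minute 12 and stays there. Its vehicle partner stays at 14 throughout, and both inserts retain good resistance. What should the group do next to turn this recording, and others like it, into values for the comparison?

The trace has three parts: a stable baseline of 14 µA/cm², a brief rise to 15, and a plateau at 11 from minute 12 onward. Since the question concerns steady state, the relevant change is from baseline to plateau, provided nothing else in the chamber explains it.

The solvent could alter current, and pipetting can briefly disturb temperature or fluid level. But the partner received the same solvent and handling and stayed at 14. That flat trace also argues against fading cAMP stimulation, a lingering bumetanide response, or pH drift as the buffer loses carbon dioxide. Damage from S0859 is unlikely to explain the fall, given the good resistance and stable plateau.

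S0859 can affect transporters other than sodium-bicarbonate cotransporters, and it can shift intracellular pH. That would complicate assigning the current to one protein, but the group is only comparing drug-sensitive current. Likewise, amiloride and bumetanide change the driving forces on the remaining ions, but they define the same test conditions for fresh and frozen-derived cultures.

The early rise might be a real, passing response to the drug. Whatever its cause, it ends long before the plateau and needs no separate investigation. Measuring from that peak would inflate the response to 4, while averaging the whole half hour would mix speed of onset with final size.

I would take each insert's mean current over the two minutes before addition, subtract its mean over minutes 25 to 30, and then subtract the corresponding fall in its vehicle partner. This recording gives 3 µA/cm². Use the same windows throughout, checking that each trace has levelled off by the final one. Average replicates within each donor and condition, then report the mean of the six frozen-minus-fresh differences with its confidence interval. I am confident this measures what the group wants, although six donors may leave a small effect of freezing unresolved.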